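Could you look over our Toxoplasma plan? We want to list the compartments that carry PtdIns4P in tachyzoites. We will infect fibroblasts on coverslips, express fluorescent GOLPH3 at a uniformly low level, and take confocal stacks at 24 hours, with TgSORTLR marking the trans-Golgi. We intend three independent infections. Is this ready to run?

You are putting a reporter into a working system and calling the result native, which always makes me pause. Reporters can change the biology, as when certain multicopy markers suppress premature skin ridges in lin-42 mutant worms.

The Toxoplasma version needs a tight binder expressed strongly, or occasionally a weak one at very high levels. Abundant P4M, probably by sequestering PtdIns4P, creates an apical cluster of small vesicles holding dense granule cargo. It mimics the Golgi in normally growing parasites, and shows up when cargo staining is compared with probe-free cells.

Your GOLPH3 binds hundreds of times more weakly, and you are keeping it dim, which is the appropriate way to map these pools. Go ahead as planned, and expect a juxtanuclear stack with small apical puncta.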